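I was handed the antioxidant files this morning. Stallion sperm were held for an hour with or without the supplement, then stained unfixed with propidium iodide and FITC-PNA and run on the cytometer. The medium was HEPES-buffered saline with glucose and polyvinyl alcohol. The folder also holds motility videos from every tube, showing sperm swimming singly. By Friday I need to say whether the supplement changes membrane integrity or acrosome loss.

Most people would gate single sperm, draw quadrants and compare the paired tubes. Before doing that, I should ask whether the gate could be selectively losing live cells.

That happens when albumin, bicarbonate and calcium encourage motile sperm to stick together by their heads. The clumps are discarded, viability can come out a couple of dozen points too low, and total acrosome loss looks too high. In that case I would need new samples, marked with a fixable viability dye, fixed and then disaggregated.

But this buffer is not a capacitating medium, and the videos show separate swimmers in both treatments. There are no clumps to hide the living cells, so the existing files will do.

I will exclude debris, gate singlets and set thresholds from the staining controls. Propidium iodide-negative cells count as membrane-intact, and, since nothing was permeabilized, PNA-positive cells count as reacted or acrosome-damaged. Then I will estimate the supplement's effect within each stallion and put motility in the same table.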